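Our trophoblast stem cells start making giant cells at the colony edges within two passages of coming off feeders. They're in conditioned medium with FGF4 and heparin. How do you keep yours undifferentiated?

A few giant cells are normal, but if they're increasing, I'd suspect weak conditioned medium, since feeders supply the Activin/TGF-beta activity TS cells need. Use 70% conditioned medium, collected from dense MEFs after three days, and add 10 ng/ml Activin A or 2 ng/ml TGF-beta1.

Tired FGF4 is next. Add 25 ng/ml from a fresh aliquot with 1 µg/ml heparin just before feeding, at least every two days. Comparing extra Activin, new FGF4 and both over two passages should show which is lacking.

Crowding and very sparse plating also encourage differentiation, so split about 1:10 at 70 to 80% confluence. Trypsinise briefly, leaving the stickier giant cells behind.

If they still drift, return to feeders for two passages or thaw an earlier vial, and test another serum lot.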